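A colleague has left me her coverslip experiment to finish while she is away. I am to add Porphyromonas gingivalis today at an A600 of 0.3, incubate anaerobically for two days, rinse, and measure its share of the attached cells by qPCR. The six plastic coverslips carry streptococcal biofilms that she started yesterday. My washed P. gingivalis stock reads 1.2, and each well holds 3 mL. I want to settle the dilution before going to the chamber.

The biomass left on a rinsed coverslip does not always rise with the number of cells put in. When P. gingivalis has to build a film alone on bare plastic over several days, a dense start can leave less attached, and I would begin at 0.01.

These coverslips, however, already carry day-old streptococcal biofilms. The incoming cells will be joining an established community, and 0.3 is a suitable density for that. Cutting it thirtyfold would apply advice meant for a different surface, so I will keep her plan.

For six wells I need 18 mL. The stock volume is 0.3 × 18 ÷ 1.2 = 4.5 mL, made up with 13.5 mL of her pre-reduced medium. I will add it gently, incubate for the two days, then rinse and extract DNA. I expect P. gingivalis to be a small minority, on the order of a couple of percent, so a low share would not itself mean failure. My report will mention that qPCR includes dead cells and extracellular DNA.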